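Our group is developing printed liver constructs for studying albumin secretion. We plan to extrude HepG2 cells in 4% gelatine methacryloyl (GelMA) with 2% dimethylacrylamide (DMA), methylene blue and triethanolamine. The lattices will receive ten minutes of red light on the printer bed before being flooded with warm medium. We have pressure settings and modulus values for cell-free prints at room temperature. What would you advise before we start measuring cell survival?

Arrange to cure and rinse the lattices at 4 °C. A print can look finished with most of its DMA unpolymerised. Flooding it with warm medium, however promptly, makes that residue much more toxic before it can escape.

First check that HepG2 cells tolerate the cold period without DMA, because evidence for protection comes only from fibroblasts in one chemistry. Then rehearse cold printing without cells. Dropping GelMA to 3% eases extrusion but further slows curing, so adjust illumination until a lattice remains whole after an hour at 37 °C. Remeasure the modulus and give every cartridge equal cooling time, as some GelMA inks cure stiffer after chilling.

For real prints, mix freshly collected cells into cooled ink, then print and illuminate cold. Soak twice for ten minutes in 4 °C medium, using about 3 mL for each 50 µL printed and allowing longer for thick constructs. Warm them only once they are in fresh medium.

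Score survival on days 0, 1 and 7 against room-temperature prints, since damage may not show immediately.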